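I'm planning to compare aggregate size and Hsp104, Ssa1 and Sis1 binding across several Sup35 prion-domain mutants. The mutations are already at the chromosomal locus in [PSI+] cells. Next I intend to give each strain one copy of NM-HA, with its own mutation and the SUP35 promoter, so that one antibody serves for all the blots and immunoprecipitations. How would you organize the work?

Begin with the strains you already have, before adding anything. Even your carefully matched, single-copy NM-HA could remove the size differences you are seeking, because the fragment becomes part of the aggregates and can change their behavior. This is known for only one deletion and does not affect every mutant, so test each of yours.

1. Compare untagged mutant and wild type by semi-denaturing agarose electrophoresis at matched Sup35 levels. Treat this as the reference result.
2. Redesign the tracer as full-length Sup35, with the matching mutation and HA between M and C.
3. Put tagged and untagged pairs on the same gel. Reject any tracer that changes the direction or approximate extent of the shift.
4. With those that pass, calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)]. Here s is the Sup35 signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C.
5. Where shifts are slight or absent, give untagged cells 3 mM guanidine hydrochloride for about 12 hours, without curing them, then wash and compare seed recovery.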